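A clearing spin is meant to rid a worm homogenate of debris before western blotting. Without detergent, it also pellets membranes and their attached proteins. If a mutant sends more of a protein into that pellet, the blot suggests depletion although the animal has just as much. Any tidying step can mislead when it takes an unrepresentative share that varies between groups.

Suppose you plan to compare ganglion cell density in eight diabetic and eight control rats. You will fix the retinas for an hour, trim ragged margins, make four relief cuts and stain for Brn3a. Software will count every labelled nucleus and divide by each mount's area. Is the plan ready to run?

Something is discarded here before the whole is measured, and what survives will speak for the whole only if the discard was typical. Trimming corresponds to the spin, and the margin to the pellet. That margin is poor in cells, so losing it raises density while lowering total counts. Diabetic retinas may lose more, concealing cell death. Unlike a pellet, shredded margin can seldom be assayed, so amend the plan to compare only anatomy preserved in every retina.

1. Mark the superior pole at dissection.
2. Outline each mount and close its relief cuts computationally.
3. Align all outlines on the optic disc and take their intersection.
4. Calculate one density per animal within that region, and report it beside the whole-mount value.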